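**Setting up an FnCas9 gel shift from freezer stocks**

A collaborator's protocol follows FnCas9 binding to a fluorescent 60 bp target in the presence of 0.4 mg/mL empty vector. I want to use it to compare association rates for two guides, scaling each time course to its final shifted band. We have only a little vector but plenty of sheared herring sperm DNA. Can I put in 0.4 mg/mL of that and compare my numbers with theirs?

The usual approach is to match the mass and normalize to the last lane, but equal masses need not compete equally, and that normalization removes the evidence.

With SpyCas9 at around 0.6 mg/mL competitor, sheared salmon DNA can limit cleavage to about a fifth of the target while giving much the same fast rate as plasmid. The relaxed-PAM variants SpG and SpRY go from slow cleavage in plasmid to none detectable in salmon DNA. SpRY binding to a readily unwound target also shows the gap. FnCas9 with herring DNA might behave similarly or be quite tolerant, so spend your remaining vector on finding out.

1. For each guide, prepare reactions with no competitor, 0.4 mg/mL vector and 0.4 mg/mL herring DNA. Keep your collaborator's buffer, concentrations and order of addition.
2. Stagger the starts so that you can load incubations of about 1, 10 and 120 minutes together.
3. Calculate shifted signal divided by total target signal in each lane. Compare both the early rise and the final level.
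4. If the DNAs disagree, or no shift develops, see whether lowering the dose helps before you incubate longer. Run a separate series for each at 0, 0.01, 0.05, 0.2 and 0.4 mg/mL, looking for measurable binding with both guides.
5. At the selected doses, collect more closely spaced points for up to 2 hours. Fit f(t) = A1[1 − exp(−k1t)] + A2[1 − exp(−k2t)], dropping the second term if it is poorly defined. Let the amplitudes float as fractions of total target.
6. Send your collaborator the amplitudes and rates, along with the identity and concentration of the competitor.

If both rate and plateau match, adopt herring DNA as a direct replacement. Otherwise, compare your guides at a herring dose chosen on its own merits, and prepare more vector for the comparison between labs.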